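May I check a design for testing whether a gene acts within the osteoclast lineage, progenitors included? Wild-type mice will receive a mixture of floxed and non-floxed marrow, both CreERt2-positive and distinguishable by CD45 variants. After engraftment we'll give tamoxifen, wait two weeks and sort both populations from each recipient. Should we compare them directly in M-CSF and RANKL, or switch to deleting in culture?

Deleting before harvest usually makes me cautious, since cells bring their past into the dish. Marrow from a global knockout can form extra osteoclasts when deletion in culture shows nothing, perhaps wholly because of its former surroundings, so it cannot establish an intrinsic role.

That confound needs the genotypes to come from different environments. Yours will share the same bones, stroma and circulation, and signals released by mutant cells will reach both.

Compare them directly. Confirm deletion, plate equal numbers and analyse the results as pairs within each recipient. A consistent difference would support action within the lineage, at some stage from progenitor onward.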